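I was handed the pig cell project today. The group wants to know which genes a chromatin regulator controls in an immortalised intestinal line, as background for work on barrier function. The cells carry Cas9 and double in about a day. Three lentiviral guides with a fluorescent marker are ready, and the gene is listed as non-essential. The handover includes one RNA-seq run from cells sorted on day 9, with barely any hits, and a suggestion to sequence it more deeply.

More reads won't recover a response that has already ended. In dividing pools, a big signature can show up on days 3–5 and be lost by roughly day 7, so I can't treat day 9 as a real negative.

Does the sort protect me? No, because fluorescent cells include unedited ones and ones with harmless in-frame edits. They might crowd out the nulls, whatever the essentiality list says. The nulls might also adapt.

I'll spend the money on a fresh transduction and book the sorter for day 4. I would have picked day 2 for an essential gene. I don't know that pig cells behave this way, since the evidence is narrow and other labs' experience is mixed. To find out, I'll add days 2, 3, 5 and 7, with controls each time, and keep the earliest day on which the guides give a consistent signature.

I also need frameshift and protein measurements from each harvest. If frameshifts fall along with the signal, I'll suspect selection. If the signal goes while the protein stays down, I'll suspect compensation.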